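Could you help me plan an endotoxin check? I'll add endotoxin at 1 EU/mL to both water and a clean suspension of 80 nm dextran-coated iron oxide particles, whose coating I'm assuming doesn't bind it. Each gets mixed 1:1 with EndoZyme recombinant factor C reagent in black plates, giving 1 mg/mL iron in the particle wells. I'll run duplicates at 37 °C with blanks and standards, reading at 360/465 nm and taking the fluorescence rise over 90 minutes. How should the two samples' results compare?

With no binding to the coating, both wells contain 0.5 EU/mL after mixing and should release fluorophore at similar rates. The question is whether your reader can see it equally well, because iron oxide absorbs strongly in the near ultraviolet and blue.

Your 1 mg/mL iron is about 18 mM. Taking rough extinction coefficients per mole of iron of 2,000 per molar per centimetre at 360 nm and 500 at 465 nm gives absorbances of about 36 and 9 per centimetre. A 200 µL well is around 0.6 cm deep, so the excitation light is mostly gone within the first 0.3 mm, and some emission is absorbed on the way out. A combined absorbance of only about 1 per centimetre would roughly halve the signal, and you have some 45 times that. I would estimate that only a few percent of the fluorescence survives.

Taking the rise over 90 minutes removes a constant background, but this loss multiplies the signal, so the rise shrinks by the same factor. Particle blanks cannot correct it either. Settling won't clear the light path, since stable 80 nm particles sink far less than a millimetre in that time.

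Expect the water to read about 1 EU/mL and the particle sample to read far lower, roughly a few hundredths of an EU/mL and possibly near the blank, despite containing the same endotoxin. To confirm the cause, add particles to a developed standard or free aminomethylcoumarin and look for an immediate drop against an equal addition of water. For the actual check, dilute the particles about 100-fold or more, to 10 µg/mL iron or less in the well, spike after dilution, and require 50 to 200% recovery. Standards made in the same diluted suspension will correct the remaining attenuation. Check that the detection limit, multiplied by your dilution, still meets your endotoxin specification.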